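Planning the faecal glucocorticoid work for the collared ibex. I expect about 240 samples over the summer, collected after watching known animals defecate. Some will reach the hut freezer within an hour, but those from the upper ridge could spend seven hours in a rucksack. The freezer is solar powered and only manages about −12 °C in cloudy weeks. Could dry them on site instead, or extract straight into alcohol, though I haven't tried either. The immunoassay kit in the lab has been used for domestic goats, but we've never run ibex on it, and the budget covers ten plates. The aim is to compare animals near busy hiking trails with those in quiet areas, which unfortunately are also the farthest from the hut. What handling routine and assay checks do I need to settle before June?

I'll preserve everything in alcohol at collection, because warm transport could otherwise masquerade as a trail effect. Drying is my fallback if carrying ethanol proves impractical.

1. I'll mix each sample, put about 0.5 g into a preweighed tube containing 5 ml of 80% ethanol, standardise extraction time and determine dry mass afterwards.
2. The kit must detect ibex faecal metabolites, so I'll check parallelism, spike recovery and a rise after routine handling of zoo ibex. Failing that, I'll try an 11-oxoaetiocholanolone assay.
3. I'll split pilot samples to compare storage at −12 °C and −80 °C.
4. Duplicates need about seven plates, leaving three for validation and repeats. Each gets both areas and pooled controls, aiming for CVs below 10% within plates and 15% between.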